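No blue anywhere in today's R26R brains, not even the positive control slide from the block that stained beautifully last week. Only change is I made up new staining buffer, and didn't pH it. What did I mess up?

It's most likely the pH. Bacterial beta-gal stains well at about pH 7.3 to 7.5, and phosphate buffer made from just one salt lands far away, around 4.5 for monobasic or 9 for dibasic. Your failed control points to the solution, so today's brains are probably fine. Put a drop of the leftover buffer on a pH strip and you'll know in seconds.

If the pH is right, suspect an omitted ingredient or a dilution error. Leaving out X-gal gives a complete blank, and missing ferricyanide and ferrocyanide gives weak, diffuse staining. The complete solution should be yellow, so a colorless one lacks ferricyanide.

Either way, remake it. Use 0.1 M sodium phosphate at pH 7.3 to 7.4, with 2 mM magnesium chloride, 0.01% sodium deoxycholate, 0.02% NP-40, and 5 mM each of potassium ferricyanide and ferrocyanide. Set the pH before adding the iron salts, since strong acid can release cyanide from them. Warm it to 37°C, then add X-gal to 1 mg/ml from a 40 mg/ml stock in DMF just before use. Warming first helps prevent crystals.

Test one control slide before committing more tissue, at 37°C in the dark for a few hours to overnight. Avoid a CO2 incubator, which acidifies the buffer. If any old buffer remains, run a second slide in that alongside. Should both stay blank, replace the X-gal stock and cut fresh control sections.

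Keep today's slides. Provided they haven't been dehydrated and mounted, wash them three times for 10 minutes in correct buffer and restain. They may well come up, although a long incubation at the wrong pH can kill the enzyme, so use today's control slide to judge recovery. If it stays white, try a beta-gal antibody or move to spare sections, which I'd use for any quantification anyway.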